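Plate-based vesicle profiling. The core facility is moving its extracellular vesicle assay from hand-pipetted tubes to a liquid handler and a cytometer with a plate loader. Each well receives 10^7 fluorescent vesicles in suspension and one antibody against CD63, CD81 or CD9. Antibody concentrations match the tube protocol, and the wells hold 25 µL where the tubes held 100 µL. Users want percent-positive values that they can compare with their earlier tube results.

Qualify each marker before releasing plate data.

1. Stain one preparation at both 25 and 100 µL. Matching the concentration is insufficient, because the smaller reaction can report only about a quarter of the CD63 positivity. CD81 and CD9 may be unchanged, so they cannot vouch for CD63.
2. At both volumes, cross 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles. Fewer vesicles can improve labeling where doubled antibody does not, so titration alone can show a false plateau.
3. Set gates with isotypes at every concentration, because background can rise with dose.
4. Program the cheapest condition in which extra antibody, extra volume and lower input all leave the percentage no higher. Disregard steady intensity, which can conceal missed vesicles.
5. If the wells must stay at 25 µL, try 2.5 × 10^6 vesicles and require agreement with the tubes. This preserves both vesicle concentration and antibody per vesicle.
6. Repeat for any new clone, conjugate, label or vesicle source, because the effect has been characterized only narrowly.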